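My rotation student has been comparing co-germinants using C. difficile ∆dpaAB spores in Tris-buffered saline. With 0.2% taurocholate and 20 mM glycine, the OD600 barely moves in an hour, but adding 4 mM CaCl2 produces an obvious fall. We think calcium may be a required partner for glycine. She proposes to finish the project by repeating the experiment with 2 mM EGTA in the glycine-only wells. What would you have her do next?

Have her raise the glycine and leave those wells unchelated. Germination seems to depend on micromolar background calcium, probably acting as a cofactor, quite apart from the higher-dose signal. With 2 mM EGTA she would block that step and appear to confirm your hypothesis regardless of its truth.

This mutant needs roughly four times more glycine than wild type, so 20 mM may show nothing. She should use 50 mM with 0.2% taurocholate, comparing no added calcium against 4 mM. Include 1% taurocholate with 10 mM glycine, plus ∆cspC spores for settling. Even a 10–15% decline without added calcium, verified by pro-SleC cleavage, shows that the signal is optional.

Afterward, she can find the minimum strongly inhibitory EGTA dose between zero and 50 µM, using small steps across 2–10 µM. That range comes from HEPES/NaCl and may differ in Tris. She should then test that dose and equimolar CaCl2 singly, together, and with both omitted. Partial or full rescue supports a trace requirement only if calcium alone doesn't stimulate. It won't prove a cofactor mechanism, since EGTA also binds other metals.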